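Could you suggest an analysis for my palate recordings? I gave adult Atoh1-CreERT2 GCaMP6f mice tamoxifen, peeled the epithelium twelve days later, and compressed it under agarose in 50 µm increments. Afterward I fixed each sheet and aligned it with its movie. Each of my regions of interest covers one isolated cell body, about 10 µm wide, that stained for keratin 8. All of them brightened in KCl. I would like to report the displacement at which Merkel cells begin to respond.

These traces arise when calcium rises in any cell where Cre has switched on GCaMP. In adult oral epithelium, Atoh1-CreERT2 can label mostly non-Merkel cells, which also respond to compression. That causes trouble when fluorescence is the only evidence of a cell's identity. Each of your traces, however, comes from one isolated, keratin 8-positive cell. You can treat them as Merkel cell recordings and run the ordinary threshold analysis.

Register the movies, remove defocused frames, and subtract background. For each cell, calculate (F − F0)/F0, where F0 is its fluorescence before the push. Leave out cells that never return to baseline. Choose one response criterion above baseline noise, apply it throughout, and take the smallest displacement that meets it as the threshold.

Report the thresholds by mouse, along with the agarose thickness, since the gel takes up some of the probe's travel. List cells that answered only to KCl as viable nonresponders over the range you tested. They may well be the majority, which is normal for this preparation.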